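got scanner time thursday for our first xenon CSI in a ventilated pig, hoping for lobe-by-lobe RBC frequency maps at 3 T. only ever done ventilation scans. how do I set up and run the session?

Aim for a good whole-lung spectrum first, then coarse 3D CSI with one RBC frequency per large region. The caudal lobes are realistic, but the small lobes will blur together. Before Thursday, confirm on a bag that your CSI sequence runs on xenon and exports raw FIDs, and borrow a gas-exchange protocol if possible.

Start with a proton scan at the breath-hold pressure you'll use throughout, around 15 cmH2O, for outlining lobes. Spend the first dose on gas frequency and flip calibration. For the second, collect whole-lung spectra with the transmitter about 7.4 kHz above gas, using a selective pulse of about 1 ms that barely touches the gas. Expect membrane near 197 ppm and pig RBC around 207 to 211, which fitting bounds built around the human 218 can miss. Check that you can fit a separate RBC peak before attempting maps.

For CSI, I'd start with a 30 cm field of view covering both lungs, a 10 by 10 by 10 matrix with elliptical, center-out sampling, TR 20 ms, a 15 to 20 degree flip and 256 points at 20 kHz. That takes about 10 seconds. Use FID acquisition with the shortest delay available, ideally under 1 ms, because dissolved T2* is only about 1 ms at 3 T. Turn off water suppression and automatic xenon prescans.

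Budget five doses, covering those two checks, CSI, a repeat and a spare. Use about 10 mL/kg per breath with as much enriched xenon as your protocol allows, and rehearse the hold with air. Have someone watch saturation and resume ventilation at an agreed limit. Recruit and take an arterial blood gas before each dose. Keep inspired oxygen consistent, allowing about 20 minutes after any change. In pigs, unlike humans, RBC frequency falls as oxygenation rises, and it appears to keep falling past full saturation, by roughly 2 ppm from 40% to 100% oxygen. So compare scans by arterial oxygen pressure, even when the oximeter is steady.

Fit the complex FIDs and reference RBC to the residual gas peak in each voxel, or field variation will look like physiology. Map RBC-membrane separation as a check, since membrane barely moves with oxygen. Reconstruct the first map before dosing again. If RBC signal is weak, enlarge the voxels, then fall back on left versus right lung or repeated whole-lung spectra.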